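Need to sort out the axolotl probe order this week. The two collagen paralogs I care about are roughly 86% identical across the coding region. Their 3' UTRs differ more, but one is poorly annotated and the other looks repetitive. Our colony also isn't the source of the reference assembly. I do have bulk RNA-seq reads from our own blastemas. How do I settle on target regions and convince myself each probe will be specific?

I'd rebuild both transcripts from the blastema reads and target the most divergent stretches, whether coding or UTR. At 86% identity, paired probes can usually discriminate, but local identity matters more than the average.

1. Map the reads with a large-genome index, extend the UTRs with StringTie, and make a colony consensus from uniquely mapped reads. Cross-check with Trinity, watching for paralog chimeras.

2. Align the paralogs. Try the poorly annotated UTR wherever coverage is continuous with the coding sequence, stopping at any sharp drop. For the other gene, try the 5' UTR and N-terminal noncollagenous region. Mask repeats and avoid the triple-helical region where possible.

3. Aim for about 1 kb for standard RNAscope, with roughly 300 bases as the minimum, or around 20 HCR pairs. HCR suits scattered unique patches, while BaseScope is the fallback for one short stretch.

4. Search candidates against the genome and blastema assembly, favoring several paralog mismatches in each probe half. Send the vendor both sequences and request a cross-reactivity check.

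5. Order the paralogs in different channels and stain them together, with positive and negative controls. Cells positive for only one, in each direction, support specificity.

For HCR, I'd order each set as two nonoverlapping pools, which should give matching patterns. If the paralogs overlap everywhere, the decisive test is both probes on cultured cells expressing each transcript separately.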